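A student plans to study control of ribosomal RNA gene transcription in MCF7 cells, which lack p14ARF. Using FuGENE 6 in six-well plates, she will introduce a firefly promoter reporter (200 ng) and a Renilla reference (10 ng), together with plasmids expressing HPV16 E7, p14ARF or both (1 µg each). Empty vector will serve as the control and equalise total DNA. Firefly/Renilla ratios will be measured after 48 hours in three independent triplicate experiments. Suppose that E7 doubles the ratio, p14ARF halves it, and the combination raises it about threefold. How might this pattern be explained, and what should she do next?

If the two proteins acted independently, a doubling and a halving would cancel to a ratio of about one. If E7 merely neutralised p14ARF, the ratio would be about two. A value of three therefore exceeds both simple expectations.

One possibility is that the p14ARF plasmid changes the E7 dose. With p14ARF still halving the signal, E7 would have to stimulate sixfold, requiring roughly five times more protein on a linear response, and more if the response saturates. Yet both wells receive 1 µg of E7 plasmid within the same 2.2 µg total, and competition for expression machinery would tend to lower E7. Stabilisation is possible over 48 hours, since E7 turns over in roughly an hour, but a fivefold rise is unlikely. If E7 also abolished repression, a roughly twofold rise would suffice, although that would itself involve a functional interaction.

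The denominator also deserves attention, because p14ARF activates p53 in MCF7 cells and could depress Renilla expression. Creating the whole interaction would take an extra threefold fall specific to the combination. A smaller shift is more plausible, and the raw counts would help reveal either.

The likeliest explanation is that E7 overrides p14ARF repression, with some additional cooperation. E7 inactivates Rb, which restrains the polymerase I factor UBF, while nucleolar p14ARF might concentrate E7 near that machinery. That mechanism remains a hypothesis, and the excess of three over two is the least secure part of the pattern. She should next measure endogenous transcription by 47S pre-rRNA RT-qPCR or a short ethynyl uridine pulse in transfected cells, blotting for both proteins alongside. Nucleolar localisation, co-immunoprecipitation, UBF phosphorylation, an Rb-binding-defective E7 mutant and p53 knockdown would then distinguish the possible routes.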